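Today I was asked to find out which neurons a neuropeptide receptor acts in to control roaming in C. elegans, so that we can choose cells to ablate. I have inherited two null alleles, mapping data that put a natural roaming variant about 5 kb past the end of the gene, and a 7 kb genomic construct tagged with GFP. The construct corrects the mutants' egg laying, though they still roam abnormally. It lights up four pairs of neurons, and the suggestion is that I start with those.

I cannot choose cells from this reporter. It does not rescue roaming, so it may be silent in exactly the neurons I want. I first need a transgene that restores that behavior.

Extending the construct just past the variant is tempting, but the map tells me only where the strains differ. An enhancer that is identical in both would leave no trace in the cross, and it could be tens of kilobases away, even upstream. I will therefore begin large and cut back.

1. I will confirm that both nulls alter roaming and fail to complement, so that I can interpret a failed rescue.
2. I will choose overlapping fosmids covering roughly 25 to 40 kb on each side of the receptor gene. That exceeds one insert, but the clones can recombine within an array. If the variant falls in a neighboring gene, I will take that gene whole.
3. My first injection will contain all these fosmids, each at about 10 ng/µL, plus a fluorescent marker.
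4. Alongside it I will inject each fosmid separately, the 7 kb construct, and the marker by itself, since markers can change behavior.
5. I will score roaming and egg laying separately, using at least three independent lines per mixture and at least three assays per line.
6. If only the full set restores roaming, I will shorten each end in turn. I will also test the set with the receptor disrupted, because other genes ride along. If nothing restores it, I will widen the coverage or try complex genomic carrier DNA.
7. I will then tag the receptor within the rescuing DNA, check that it still rescues, and draw my candidate neurons from that pattern for cell-specific tests.

My flank sizes are borrowed from a single locus and are not known minima. Extra DNA might supply enhancers or merely prevent silencing, so success alone will not tell me which.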